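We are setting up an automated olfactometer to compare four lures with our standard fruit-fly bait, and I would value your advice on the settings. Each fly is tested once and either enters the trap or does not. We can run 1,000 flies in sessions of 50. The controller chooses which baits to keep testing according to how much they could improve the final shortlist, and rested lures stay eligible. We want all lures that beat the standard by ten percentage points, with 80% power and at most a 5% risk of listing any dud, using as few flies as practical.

Test all five baits through an opening stage long enough to control false positives, and find that length by simulation before touching the stopping threshold. Dropping baits by expected loss can take familywise error over target even when all 1,000 flies are used and the shortlist rule never changes. Probably a lure with a fortunate start is rested and keeps its inflated catch rate, or an unfortunate standard is rested and makes everything look good. That mechanism is untested, and the evidence comes from few designs, so simulate your own.

To reproduce the controller, give each bait a Beta(1 + catches, 1 + misses) posterior. For every possible shortlist, including an empty one, calculate the probability that it contains exactly the lures beating the standard by 0.10. Call the highest probability P. For each allowed combination of continuing baits, draw beta-binomial outcomes for the next session, recalculate P, average it and subtract the present P. Run the combination with the greatest gain.

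Begin calibration with a single stage of 1,000 flies. Simulate a null in which all baits match the standard, and an alternative with the improvement you hope to detect. Change the total or margin unless you get 80% power with error clearly under 5%.

Now permit dropping, always finishing at 1,000. Under the null, try opening stages of 50, 100, 150 and so on until no more than 5% of runs list any lure. Check power at that length, saving every session's gain and best shortlist under both scenarios.

Next, replay the saved runs, stopping once the gain is at most C/Q, a session's cost divided by the loss from a wrong shortlist. Search a grid and adopt the largest value meeting both targets.

Validate on 5,000 fresh runs per scenario, giving a standard error near 0.3 percentage points for the error rate. Also simulate keeping every bait throughout, which may need fewer flies when none is far worse.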